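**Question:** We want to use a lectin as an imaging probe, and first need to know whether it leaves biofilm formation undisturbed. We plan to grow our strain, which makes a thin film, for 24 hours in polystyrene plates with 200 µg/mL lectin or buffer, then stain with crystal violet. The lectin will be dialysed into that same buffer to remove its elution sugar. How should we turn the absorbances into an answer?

**Best answer:** Leftover sugar feeding the bacteria would be the usual concern, but your dialysis deals with that.

Think instead about adding something that could give a signal of its own. It is natural to measure that signal alone and deduct it, but this works only if it stays the same when cells are present. If cells reduce it, you deduct something that was never in the sample.

Here the lectin probably coats the plastic and holds dye, and bacteria may degrade it or compete for the surface. With so thin a film, overcorrection could make you reject a harmless probe as an inhibitor.

Added protein can stain more in sterile medium than in a culture, so don't use it as the treated wells' blank. On every plate, run cultures and sterile medium, each with lectin and with buffer, and plot all four raw. Subtract sterile medium plus buffer from both cultures, and compare them across independent experiments. If they match, and the buffer culture is clearly above the blank, report no detectable change in staining, with the lectin-only wells shown separately as an interference control.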